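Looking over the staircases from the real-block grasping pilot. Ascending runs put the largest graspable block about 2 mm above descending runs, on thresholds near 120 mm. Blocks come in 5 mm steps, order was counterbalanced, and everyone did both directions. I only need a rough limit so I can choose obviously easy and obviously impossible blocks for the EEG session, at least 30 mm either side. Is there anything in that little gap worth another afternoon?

No, keep your afternoon. A 2 mm difference is less than half a block step, and small direction effects are routine when people tend to repeat their previous response. Averaging the two directions leaves each only about 1 mm from your estimate, which is negligible against a 30 mm margin.

Take each person's mean of the ascending and descending runs, go at least 30 mm either side, and round outwards to the next available block. For a 120 mm limit, that means 90 mm or smaller and 150 mm or larger. If the EEG participants are new, one quick run in each direction before capping will set their limit, since hand size varies far more than this gap does.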